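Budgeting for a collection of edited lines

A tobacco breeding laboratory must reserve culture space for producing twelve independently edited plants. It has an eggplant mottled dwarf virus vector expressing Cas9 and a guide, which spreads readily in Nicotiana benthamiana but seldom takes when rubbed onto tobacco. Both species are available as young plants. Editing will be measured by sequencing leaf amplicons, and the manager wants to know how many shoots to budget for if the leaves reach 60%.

The usual approach grafts tobacco on top to draw virus through the phloem and budgets directly from leaf editing, but this delivers poorly and overestimates recovery. Make tobacco the rootstock, let an N. benthamiana scion heal for a week, and then inoculate the scion. Expect roughly triple the editing, although the evidence is limited, so sequence your own rootstock leaves. Next, halve their editing frequency, since infected cells apparently regenerate poorly. Leaves at 60% predict about 30% edited plants. Twelve plants therefore require 12/0.30 = 40 regenerants on average, plus a margin.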